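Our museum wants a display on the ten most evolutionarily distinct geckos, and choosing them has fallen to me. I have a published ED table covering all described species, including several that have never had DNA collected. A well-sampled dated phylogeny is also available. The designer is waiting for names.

Tables like this become complete when authors estimate scores for species outside their tree from relatives. Those estimates can be high with genus means, low with shared ED, or unevenly wrong with hybrids, even while tree-derived scores hold up. Simply sorting could therefore pick the wrong geckos.

I will flag the imputed entries, sample complete dated trees with missing geckos constrained to their genera, and rank by median ED, summing branch length divided by descendant count from root to tip. Since the evidence is mixed, I will also compare old and new values for both kinds of entry.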